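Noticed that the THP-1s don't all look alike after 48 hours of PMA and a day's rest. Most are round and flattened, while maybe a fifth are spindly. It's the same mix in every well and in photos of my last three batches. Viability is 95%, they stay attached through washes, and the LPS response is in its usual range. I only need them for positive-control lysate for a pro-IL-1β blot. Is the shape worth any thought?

No, that's normal for THP-1s after PMA. They commonly settle into a mix of round, flattened and spindly cells, particularly after a rest. With the same proportions across batches, good viability and attachment, and the usual LPS response, you can go ahead and make the lysate.

- Stimulate with 100 ng/ml LPS for three to four hours, or use your usual conditions. Leave out nigericin or ATP, since you want the precursor to stay in the cells.
- Rinse with cold PBS and lyse in about 100 µl RIPA with protease inhibitors per million cells.
- Load 10 to 20 µg and look for pro-IL-1β at roughly 31 to 35 kDa. If your samples are mouse, check that the antibody also recognises human.

Freeze single-use aliquots at minus 80°C, and one batch will cover many blots.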